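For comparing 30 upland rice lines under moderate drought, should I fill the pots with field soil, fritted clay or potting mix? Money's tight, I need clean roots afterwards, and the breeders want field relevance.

I'd use field soil, sieved to about 5 mm and mixed with washed coarse sand, roughly two parts soil to one of sand. It's cheap, dries gradually and keeps much of the chemistry and biology the breeders care about, while the sand makes root washing manageable. Take topsoil from their upland site, and use half sand if it's heavy or none if it's already sandy.

Even sandy soil can harden enough on drying to impede roots and stunt shoots. Fields harden too, but tell the breeders that rankings may reflect this as well as water shortage. How much is uncertain in rice, so check spare wet and dry tubes with a small penetrometer. Readings nearing 1 MPa could matter.

Fritted clay is better if intact roots are your main measurement, since it washes off easily. It costs more and needs careful feeding, but is reusable. I'd skip potting mix, because peat and bark tangle with fine roots and rewet unevenly.

For the setup:

- Use PVC tubes about 15 to 20 cm wide and 60 to 100 cm deep, with drainage and plastic liners so the root column slides out.
- Mix and fertilise one batch, then pack equal weights to about 1.3 g/cm³.
- Aim for four replicates per line and treatment in randomised blocks, which makes 240 tubes with controls.
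- Start drought after three to four weeks, watering by weight to around 50 to 60% of the water held after drainage, with controls at 80 to 90%.

At harvest, soak the columns for a few hours and wash over a 0.5 to 1 mm sieve. Try a few spare plants first, while you can still add more sand.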